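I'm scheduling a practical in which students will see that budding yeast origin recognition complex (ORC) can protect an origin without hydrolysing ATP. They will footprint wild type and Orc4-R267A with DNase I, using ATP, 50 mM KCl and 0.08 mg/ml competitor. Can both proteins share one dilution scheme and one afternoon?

Best answer: You're counting on a mutant to keep one function after losing another. Such plans go wrong when the mutation also weakens the retained function under the assay conditions. That happens to R267A in gel shifts at 150 mM KCl and 0.3 mg/ml competitor, where ATP no longer stimulates its binding and hydrolysis can look essential.

Your class, though, is footprinting at the lower salt and competitor levels where this mutant protects origins normally. So yes, book one session. Give both proteins the same concentration series and digestion time, include the usual protein-free lane, and have students compare the protected regions side by side.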